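It is easy to assume that a second substrate outside a cell must speed export through the transporter OCT1. Yet it can slow the exit of a preloaded drug, possibly by entering the cell and occupying the transporter's inner face.

Likewise, richer agar might seem helpful when testing whether a bacterium induces pigment in a distant fungus. But dense fungus barely colours, possibly because each cell receives too little inducer. Both additions may create extra claimants on a fixed resource.

**Exercise**

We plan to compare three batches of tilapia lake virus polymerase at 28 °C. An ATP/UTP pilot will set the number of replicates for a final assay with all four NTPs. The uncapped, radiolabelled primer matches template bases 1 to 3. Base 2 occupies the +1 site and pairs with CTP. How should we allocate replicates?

**Solution**

The final assay introduces a claimant that the pilot lacks, so the weaker user of a shared site may lose out. The +1 site corresponds to the transporter, and CTP to the added substrate. The primer, reaching for a third base that the enzyme sequesters, is probably displaced. Expect weak pilot bands and blank final lanes, with no detectable unprimed synthesis. Replication cannot rank those blanks.

Unlike the agar's nutrients, CTP must stay. Choose the overlap by active-site position instead of stability, using two matches so that the primer ends opposite +1. Confirm that product survives adding CTP, then estimate variability and replicate numbers from a pilot containing all four NTPs.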